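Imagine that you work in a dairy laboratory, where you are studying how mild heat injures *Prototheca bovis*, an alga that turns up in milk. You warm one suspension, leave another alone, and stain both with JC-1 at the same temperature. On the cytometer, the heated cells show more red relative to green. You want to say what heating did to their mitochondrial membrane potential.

The textbook says that it went up. But have you seen what depolarization looks like in these cells? In a relative, *P. wickerhamii*, the depolarizing agent CCCP can produce that very same red shift. The evidence is slim, and your species may behave differently, so test it.

Stain heated, unheated and CCCP-treated cells side by side, with matched solvent and preferably several CCCP doses. Subtract the background of unstained cells, examine both colors, and divide red by green. Then divide each ratio by the unheated ratio.

Now look at CCCP before anything else. Is it well below one? Then you may tentatively follow the textbook, and confirm with a different potential probe that passes the same test. Is it about one, higher, or missing? Then you have at most a possible mitochondrial disturbance of unknown direction. Reading the scale backwards will not rescue you, because the dye could be responding to something else entirely. Check permeability and oxidation after the same heating as well, remembering that neither tells you up from down.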